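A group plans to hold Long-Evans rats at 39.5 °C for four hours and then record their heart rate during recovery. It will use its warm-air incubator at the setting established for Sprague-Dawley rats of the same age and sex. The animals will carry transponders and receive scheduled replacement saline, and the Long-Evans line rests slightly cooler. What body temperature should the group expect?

Dehydration is the obvious worry, but the scheduled saline already provides for it. Less conspicuous is that the expected value rests on experience with a different population. A relationship learned in one group builds in that group's properties, and so understates any way in which the next departs from them. Microbiologists who expect swabs to recover bacteria from copper as well as from steel overestimate the kill, probably because copper-injured cells die during swabbing.

In the incubator, the imported property is the Sprague-Dawley rat's margin above air temperature. If Long-Evans rats have a wider margin they will overshoot, and the strain on their hearts will be blamed on a moderate fever. A narrower margin would leave them short. The group cannot count on 39.5 °C, and only measurement will give the direction in these rats.

Mice show how large the discrepancy can be. The chamber must be at 38.5 °C for C57BL/6J but only 33.5 °C for C58/J, which exceeds 40 °C at the former setting. C58/J also rests cooler, so a low baseline offers no protection.

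The group should agree removal criteria with its veterinarian and pilot two or three Long-Evans rats about 5 °C below the customary setting. It should take readings at five-minute intervals until they steady, and increase the heat by 0.5–1 °C only if they remain below target. The experiment can begin when individual traces stay within 39–40 °C for a whole session.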